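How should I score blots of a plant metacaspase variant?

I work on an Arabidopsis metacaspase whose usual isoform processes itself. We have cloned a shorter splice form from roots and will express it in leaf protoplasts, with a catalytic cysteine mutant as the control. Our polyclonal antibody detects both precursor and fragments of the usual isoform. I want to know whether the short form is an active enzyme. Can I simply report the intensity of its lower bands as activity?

Best answer: A fragment on a blot shows that a protein was cut, without showing which enzyme cut it. Your mutant loses its own catalytic ability but retains its cleavage sites, and protoplasts contain many proteases. The short form may also process itself at a different rate from the usual one. Lower bands could therefore be abundant in both lanes.

Human calpain-3 is a useful warning. Self-cleavage dominates for the muscle isoform, yet its splice variant hMp84 gives substantial full-length protein and similar fragments in melanoma cells with or without an intact active site. Even so, essentially only the wild type injures those cells. Support for this is limited, and the role of other enzymes is inferred, so work out your own case as follows.

First, find out whether anyone has compared your short form with an inactive mutant in protoplasts. If not, sketch both an intact-mutant outcome and a similar-lanes outcome.

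Second, run empty vector, wild type and mutant side by side with identical harvest times. With adherent cultures you would collect attached and floating cells separately. For protoplasts, save and separately analyse the damaged material you would normally wash away, since it may hold the active protein.

Third, lyse a duplicate of each directly in hot SDS sample buffer. Bands that this treatment eliminates probably arose during extraction.

Fourth, sum the specific fragments in each unsaturated lane and divide by that sum plus the precursor. Fragments that vanish in the mutant depend on your enzyme's activity. The same value in both lanes points to other proteases, while a partly lowered value suggests both sources.

Finally, measure cleavage of a suitable metacaspase substrate against the vector and mutant backgrounds. Report that as activity, because an active enzyme and a dead one can give matching blots.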